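When the part of a sample you lose differs from the part you keep, the remainder gives a false account. Take cells migrating through a porous membrane. We count those clinging underneath, but over a day or more, some cross and fall off. A drug that weakens their grip can look as though it blocks migration.

Or take the crab organ that stores a molting hormone. The hormone occupies small patches, easily lost when the organ turns fragile around the molt. An incomplete dissection then looks like hormone release, even though an evenly spread control peptide barely changes.

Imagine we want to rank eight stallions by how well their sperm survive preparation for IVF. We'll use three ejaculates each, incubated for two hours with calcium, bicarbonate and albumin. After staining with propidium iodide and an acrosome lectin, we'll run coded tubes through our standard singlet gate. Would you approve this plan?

That gate makes being counted depend on being unattached, and attachment is seldom independent of a cell's condition. Here the motile sperm agglutinate. They are our fallen cells, missing because they were active. And as with crabs at different stages, the loss need not be equal between groups. A good stallion could land near the bottom.

So amend the plan. Gating out live clumps costs roughly 20–30 points of apparent membrane integrity and raises apparent total acrosome reaction. Widening the gate won't recover the count, since a clump is one event, and dispersing live cells damages them. Measure total motility, label a separate aliquot with fixable viability dye, and fix in 2% paraformaldehyde. Only then disperse, using ten minutes in 1% Triton X-100 followed by Accumax with FITC-PSA. Before ranking anyone, confirm that integrity is no more than about four points below motility.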